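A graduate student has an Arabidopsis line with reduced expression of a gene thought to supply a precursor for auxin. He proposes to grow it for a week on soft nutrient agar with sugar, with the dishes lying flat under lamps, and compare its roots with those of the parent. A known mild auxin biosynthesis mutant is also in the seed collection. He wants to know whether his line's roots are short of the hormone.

Stand the plates vertically, on 1% agar with sucrose, for three dark days at 22 °C and then four days of continuous light.

Question 1. Why is this better than his proposal?

Answer. The mild mutant wei8-1 has almost normal root length on flat, continuously lit plates. Under the vertical dark-to-light regime, its gravitropism is strongly impaired and its meristems degenerate, partly or wholly through lack of auxin. Wild type stays healthy. His line might likewise reveal a hidden defect.

Question 2. What should he sow and measure?

Answer. He should sow the parent and wei8-1 beside his line. He then divides each root's downward base-to-tip distance by its length, with one meaning straight down, and counts the fraction of degenerated meristems after propidium iodide staining.

Question 3. How should he act on the result?

Answer. If the controls look alike, he should verify the mutant stock. If they separate, normal roots in his line exclude no deficit milder than that of wei8-1. Abnormal roots also occur in transport and signaling mutants, so he should follow a positive with auxin measurements or rescue.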